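Ancestry maps are built to show where a genome carries DNA from a source such as Neanderthals. At fine scales they can show an excess where recombination is low, mimicking favourable selection, probably because the longer segments there are more detectable. In general, a group can score highly just because its members register more easily.

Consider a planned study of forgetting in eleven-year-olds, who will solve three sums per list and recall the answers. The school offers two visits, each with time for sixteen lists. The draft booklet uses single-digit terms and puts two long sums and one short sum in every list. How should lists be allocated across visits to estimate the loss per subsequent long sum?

Answers, like ancestral segments, differ in how easily they are recovered, and the easy ones are again unevenly placed. In this booklet, a first answer followed by two long sums always comes from the short sum. One followed by a single long sum always comes from a long sum. Any schedule of these lists will understate forgetting in that comparison.

The reason is that children recall multi-step answers worse, even at balanced positions, although an answer's own sum adds no retention time. The schedule must allow this cost to be estimated separately. Replace the booklet with all eight sequences of long and short sums, each used twice per visit, and counterbalance their order across visits. Then model recall with separate terms for own length and subsequent long sums, adjusting for child, position and visit.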